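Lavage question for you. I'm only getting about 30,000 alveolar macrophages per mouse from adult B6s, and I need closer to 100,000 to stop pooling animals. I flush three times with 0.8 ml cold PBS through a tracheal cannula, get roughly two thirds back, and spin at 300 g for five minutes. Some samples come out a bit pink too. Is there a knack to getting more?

Yes, use warm buffer with EDTA and more washes, because alveolar macrophages cling to the airspaces. Flush eight to ten times with 0.8 ml of 37°C calcium- and magnesium-free PBS containing 2 mM EDTA and 0.5% FBS, gently massaging the chest. That should put 100,000 per mouse within reach.

Tie the cannula in above the bifurcation and withdraw slowly, aiming for 80 to 90% recovery. Collect into polypropylene on ice, spin at 400 g for eight minutes and leave a little liquid over the pellet. If yields stay low, count before and after spinning to locate the loss.

The pink is blood, usually from forceful flushing or neck trauma. Instil slowly, use anaesthetic overdose instead of cervical dislocation, and briefly ACK lyse only the bloody samples.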